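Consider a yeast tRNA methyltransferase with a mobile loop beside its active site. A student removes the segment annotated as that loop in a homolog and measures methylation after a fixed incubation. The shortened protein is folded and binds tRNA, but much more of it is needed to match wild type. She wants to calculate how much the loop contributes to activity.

At low conversion, product is roughly proportional to enzyme amount times activity. Define a variant's cost as C = log(E/E₀), where E and E₀ are the variant and wild-type amounts giving equal conversion, found by a thousandfold titration.

The removed segment contains a flexible body and possibly an ordered hinge residue touching RNA. Call the costs of losing them B and H. If they act independently, then

C(original deletion) = B + H.

This one equation has two unknowns, and even an enormous cost allows B = 0. Normal binding cannot resolve it, because either part could act after binding.

She must therefore identify the edge contact from a substrate-bound structure, or from conservation, and remove the parts separately:

C(interior deletion sparing the contact) ≈ B.

C(original deletion with that residue restored) ≈ B.

C(alanine substitution in intact protein) ≈ H.

If the first two are near zero and the third is large, the hinge explains the defect in this assay. A substantial B in folded protein probably implicates the body. Independence is only an assumption, which she can check by comparing the summed costs with the original.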